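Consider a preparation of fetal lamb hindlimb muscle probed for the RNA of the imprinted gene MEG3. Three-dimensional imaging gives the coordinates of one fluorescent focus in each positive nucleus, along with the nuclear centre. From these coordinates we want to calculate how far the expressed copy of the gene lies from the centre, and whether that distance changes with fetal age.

Place the origin at the nuclear centre and the expressed gene at **g**. The probe reveals wherever RNA accumulates, so the observed position is

**r** = **g** + **u** + **e**,

where **u** is the RNA's displacement and **e** is measurement error. Using |**r**| for |**g**| assumes that **u** is negligible. Brighter spots can reduce **e**, but they say nothing about **u**, which can reach micrometres. Averaging distances does not generally cancel it either.

We therefore need an independent observation of the gene. Preserve the RNA signal with tyramide, denature, and hybridize a differently coloured DNA probe. For alleles at **a** and **b**, calculate in three dimensions

d = min(|**r** − **a**|, |**r** − **b**|).

If d consistently falls within a resolution-based cutoff, perhaps 1 µm, take the adjoining DNA signal as **g**. If d is often larger, reject the tag, since either allele could be the source.

Evidence for displacement is limited to one transcript in one tissue, so MEG3 may well pass in lamb muscle. Until it does, |**r**| describes only the RNA.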